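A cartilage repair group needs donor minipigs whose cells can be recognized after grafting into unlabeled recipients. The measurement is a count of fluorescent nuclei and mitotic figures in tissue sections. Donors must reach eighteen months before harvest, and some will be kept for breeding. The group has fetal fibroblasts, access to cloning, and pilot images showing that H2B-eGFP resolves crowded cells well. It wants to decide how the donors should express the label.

The usual choice is the CAG promoter, but pigs making H2B-eGFP this way can be born normal and develop disabling axonal degeneration at three to five months. A better design follows from how the signal arises.

Every fluorophore in the image is attached to a histone, so more brightness means more modified chromatin protein. Pigs tolerate free GFP, which makes excess fusion the leading suspect. Counting only requires nuclei to stand out from background, so we should seek sufficient expression in all tissues.

Beta-actin is transcribed almost everywhere, and we can borrow its transcript. To keep actin intact, cut the ACTB 3′ untranslated region with Cas9, sparing the coding sequence, stop codon and native polyadenylation signal.

A reporter behind a stop codon needs its own translation start. The circular donor therefore carries an encephalomyocarditis virus internal ribosome entry site, then porcine H2B-eGFP, between roughly 1 kb homology arms. ACTB supplies the promoter and polyadenylation signal, so add neither. Leave out drug markers and any intact guide target. The resulting nuclei are about half as bright as with CAG, which is plenty.

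Fluorescence now enriches for targeting. Sort fibroblasts about four days after transfection, expecting around 2% positives, and raise single-cell colonies. With primers outside the arms, verify both junctions and one unedited allele. Use uniformly labeled heterozygotes for nuclear transfer without favoring the brightest.

Because injury appears late, follow gait in founders and progeny well past five months before expanding, and examine brain, spinal cord and muscle if signs appear. Breed to wild types for about half carriers, as homozygotes are untested. Confirm GFP against DAPI in frozen sections of each graft tissue. Paraffin sections require anti-GFP antibody.

This design can yield healthy, fertile pigs, but the dose argument is unproven and gives no safe threshold, so your own minipigs still need that follow-up.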